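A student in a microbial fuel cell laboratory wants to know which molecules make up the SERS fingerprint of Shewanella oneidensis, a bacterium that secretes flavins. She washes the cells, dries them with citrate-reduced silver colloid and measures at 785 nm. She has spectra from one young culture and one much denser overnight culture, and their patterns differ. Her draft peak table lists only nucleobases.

**Question 1. Does washing justify leaving flavins off the candidate list?**

No. Washing clears the surrounding liquid, but drying with colloid appears to release what the cells contained when harvested. A compound that is normally exported could therefore dominate. Its level in the broth is no safe guide either. In Pseudomonas aeruginosa, pyocyanin can dominate late exponential spectra while being negligible in younger cells and in older, strongly coloured cultures. That picture rests on one laboratory's work and an inferred intracellular source. For Shewanella flavins, it is only a possibility to test.

**Question 2. How should she obtain spectra that can be compared?**

She should begin cultures at a fixed optical density, such as 0.15, and use a growth curve to sample early exponential, late exponential and stationary phases. Two convenient harvests could miss a brief period of metabolite dominance.

Every sample should then be set to one density, such as 0.3, and checked by plating. Her present spectra confound age with loading. Strong adsorbers probably win the limited silver sites in crowded samples, so rescaling intensities cannot repair the comparison.

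Next she washes the cells from 1 mL three times in water, mixes them with 80 µL of colloid, and dries 10 µL drops on foil for 90–180 minutes. She reads the ring with a roughly 60 µm spot or averages many positions.

**Question 3. What would make her assignments convincing?**

She should match whole patterns against flavin and nucleobase standards on the same colloid, expecting guanine-, adenine- and uracil-related bands near 663, 735 and 799 cm⁻¹. Colloid alone, sterile medium and the filtered final wash reveal background and carry-over. If bands appear with dried cells but not in supernatant from an undried cell–colloid mixture, release during drying is supported. Triplicates on three separate days then show which harvest time gives the required features reliably.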